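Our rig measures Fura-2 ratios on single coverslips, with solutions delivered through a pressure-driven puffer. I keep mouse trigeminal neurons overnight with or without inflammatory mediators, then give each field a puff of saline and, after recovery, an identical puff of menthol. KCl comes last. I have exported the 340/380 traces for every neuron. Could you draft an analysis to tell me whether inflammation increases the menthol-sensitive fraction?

A puff pushes on cells, and inflamed neurons may answer that push with real calcium transients. If they do, a threshold estimated only from saline will be too high, and menthol responders will disappear from the very group you expect to be sensitized. The plan therefore limits how far the threshold can rise.

1. Measure ΔR, the smoothed peak ratio minus the baseline just before each puff.
2. Combine saline values from untreated coverslips. Fix a boundary, C, in your own ratio units, between their noise and unmistakable menthol or KCl responses. Do this before comparing groups, and hold acquisition settings constant.
3. For each coverslip, calculate the saline mean + 3 SD across all neurons. Score menthol against that number or C, whichever is lower.
4. Report saline responses above C separately as mechanical sensitivity.
5. Check menthol specificity with a TRPM8 antagonist, and repeat the comparison in saline-negative neurons, recognizing that these are a selected group.

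Support for this rule comes from a different culture system, so vary C and inspect traces from capped coverslips. If they are merely noisy, capping can create false positives.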